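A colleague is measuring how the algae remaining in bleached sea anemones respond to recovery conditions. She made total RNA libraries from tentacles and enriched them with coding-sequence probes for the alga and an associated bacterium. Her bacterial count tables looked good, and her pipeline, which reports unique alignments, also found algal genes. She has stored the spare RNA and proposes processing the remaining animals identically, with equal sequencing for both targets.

Ribosomal RNA can persist through coding-sequence capture of a eukaryote, even when about nine in ten bacterial reads from that material are coding. Her bacterial tables therefore cannot validate the algal preparation. She should anticipate that only 20-30% of alga-mapped reads will count, with the palest animals at the bottom of that range.

Findings differ among laboratories, so she should first check her own data. She needs to remap the palest sample against anemone, alga, and bacterium jointly, allowing multimappers, and measure the algal, coding, multimapping, and ribosomal proportions. Her current filter hides reads from repeated rRNA loci.

If rRNA dominates, she should rebuild the algal libraries from poly(A)-selected RNA and capture those, which should make about half the algal reads usable. The bacterial libraries should stay as they are. Redesigning probes alone may not help.

Each target then needs its own depth, calculated as required counts / (target-mapped fraction × coding fraction), with room for duplicates. Downsampling the final data will show whether gene detection has leveled off.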